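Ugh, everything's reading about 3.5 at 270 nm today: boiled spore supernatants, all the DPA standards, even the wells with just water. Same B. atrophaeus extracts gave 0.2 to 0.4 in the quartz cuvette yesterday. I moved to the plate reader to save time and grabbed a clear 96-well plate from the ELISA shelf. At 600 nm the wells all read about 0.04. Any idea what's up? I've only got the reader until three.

It's almost certainly the plate. ELISA plates are polystyrene, which is clear at 600 nm but nearly opaque at 270, so even water reads at the instrument's limit. An empty well will confirm it in seconds. Subtracting the blank won't rescue these readings, because almost no light is getting through.

Borrow a UV-transparent plate, such as Greiner UV-Star or Corning UV, or a quartz one. Anyone who quantifies DNA on the reader may have some. Check that water reads below about 0.1 at 270 nm, then load 200 µl per well with standards and blanks on the same plate. You can transfer your samples across if the ELISA plate was uncoated and unused, though fresh aliquots are better.

Expect lower numbers than yesterday. That volume gives a path of roughly 0.55 to 0.6 cm, so your extracts should read about 0.11 to 0.24 above blank. Keep the volumes equal, pop any bubbles and calculate from the standards.

If you can't find a plate in the next quarter of an hour, go back to the quartz cuvette, which takes only a minute or two per sample. DPA is stable, so the extracts will also keep until your next slot, capped in the fridge overnight or frozen for longer.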